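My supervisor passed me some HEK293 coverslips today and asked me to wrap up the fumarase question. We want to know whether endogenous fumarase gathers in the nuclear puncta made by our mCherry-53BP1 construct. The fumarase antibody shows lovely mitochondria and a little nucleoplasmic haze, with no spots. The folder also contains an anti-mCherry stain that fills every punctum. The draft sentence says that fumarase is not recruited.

I'm tempted by that anti-mCherry image, but all it tells me is that one antibody reaches one tag. Fumarase could be sitting there with its epitopes buried, however well it stains elsewhere. The evidence for this kind of miss is slim, but nothing in the folder rules it out.

What I lack is a punctum that definitely contains fumarase. I'll clone a GFP fusion, leaving off the mitochondrial import sequence so that it has a chance of reaching the nucleus, and keeping the part our antibody binds. I'll transfect it by itself and with 53BP1, then run our usual fumarase stain in far-red beside fresh experimental coverslips.

Provided the antibody picks up diffuse fusion, I'll compare how many times brighter the puncta are than adjacent nucleoplasm in GFP and far-red, subtracting background first and including faint cells. Should both brighten together at 53BP1 puncta, the sentence becomes "no detectable enrichment". Should the antibody stay flat, or the fusion never arrive, it becomes "recruitment is undetermined". Green puncta alone won't tell me where native fumarase goes.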